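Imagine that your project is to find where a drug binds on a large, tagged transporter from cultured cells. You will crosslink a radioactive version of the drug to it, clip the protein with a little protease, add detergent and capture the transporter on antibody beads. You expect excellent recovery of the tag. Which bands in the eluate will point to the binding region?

Save some digest before adding the beads, and then keep everything: flow-through, washes, eluate, spent beads and any pellet. Recovering the tag tells you about the piece bearing the tag. Once you have cut the chain, other pieces might go down the sink, taking their label with them.

We know of such a loss in the rabbit muscle calcium channel RyR1. After nicking and solubilization, it sediments just like intact channel, yet most of one heavily labeled fragment is left higher in the gradient. Your protein and your separation are different, so take that as a reason to look.

Run the same percentage of input, eluate, pooled unbound material and residues on one gel. Beside them, run samples labeled with excess nonradioactive drug. Does the eluate lack part of a band that the drug competes away? Find where it went and identify it, perhaps by N-terminal sequencing, because drugs bind other proteins too. Measure label per unit stain there, and subtract the competitor value. Then draw your binding map from all the labeled transporter fragments, whichever tube they end up in.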